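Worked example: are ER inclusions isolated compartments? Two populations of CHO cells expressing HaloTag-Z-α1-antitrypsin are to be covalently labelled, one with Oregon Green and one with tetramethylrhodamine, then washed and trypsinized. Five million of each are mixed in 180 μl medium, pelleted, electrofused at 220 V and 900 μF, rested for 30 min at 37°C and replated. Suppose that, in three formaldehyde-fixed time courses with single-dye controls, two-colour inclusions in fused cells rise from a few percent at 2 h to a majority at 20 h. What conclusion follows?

If you concluded that inclusions exchange contents and turned out to be wrong, the first step I would revisit is the pulse. Single-dye controls check spectral bleed-through, but cannot tell you whether electrofusion also joined internal membranes. The timing can, however. The pulse lasts milliseconds and membranes reseal within minutes, and when it is delivered, the red and green inclusions are still in different cells. Any mixing it caused directly should be visible by 2 h, when you see only a few percent. That roughly caps its contribution, along with chance overlap, far below the majority seen at 20 h.

A slower artefact would fit better. Leftover free ligand could label newly made HaloTag protein throughout a fused cell, giving two-colour inclusions without any protein moving between them. But the bound dyes are covalently attached, and washing, trypsinization and replating greatly dilute the free ones. Enough would have to persist to rival the original labelling in most inclusions, which is unlikely. You can check this in your existing images, since ligand carried over in the medium would also give unfused neighbours a second colour.

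Fixation can distort ER membranes, but the early and late samples were fixed in the same way, so it is a poor explanation for such a large rise.

I would conclude that the inclusions are not permanently isolated compartments: previously labelled Z-α1-antitrypsin from the two cells comes to share inclusions over a period of hours. The experiment does not identify the route, which could be tubular connections, vesicular transport or fusion of whole inclusions, nor does it show whether the protein moves as monomer or polymer. Live imaging would help with the route, but the evidence for exchange stands without it.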